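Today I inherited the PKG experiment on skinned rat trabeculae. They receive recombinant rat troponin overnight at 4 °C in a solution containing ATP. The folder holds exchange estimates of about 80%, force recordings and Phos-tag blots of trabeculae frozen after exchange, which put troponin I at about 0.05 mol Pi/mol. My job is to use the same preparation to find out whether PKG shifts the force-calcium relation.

I need little enough phosphate on troponin I at baseline for a kinase effect to show. Overnight exchange can fail to deliver that when the remaining native protein is heavily phosphorylated, or when fresh muscle retains kinases that probably use the ATP to modify incoming troponin. In that case I would apply lambda phosphatase just before measuring.

These blots, however, were made from tissue frozen after exchange, so they already include both sources. At 0.05 mol Pi/mol, we are under the 0.1 I would aim for with treatment. Phosphatase would gain me almost nothing, and it would strip myosin-binding protein C, troponin T and the regulatory light chain as well.

I will go ahead with the ordinary paired design. I will mount each trabecula, set sarcomere length, record force across the calcium range, incubate with PKG and repeat the recording at the same length. Hill fits will give me the shift as pCa50 after minus pCa50 before. Time-matched trabeculae without PKG will reveal any drift, and I will blot both groups at the end.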